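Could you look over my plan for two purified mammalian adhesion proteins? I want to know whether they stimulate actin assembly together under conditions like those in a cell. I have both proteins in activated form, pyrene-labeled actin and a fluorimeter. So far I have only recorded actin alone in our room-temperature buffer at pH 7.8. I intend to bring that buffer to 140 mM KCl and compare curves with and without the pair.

Change temperature and pH along with the salt, or you risk a false negative. Salt screens electrostatic binding, while warmth and lower pH favor actin assembly. Activated talin and vinculin, for example, can appear inactive at moderate salt in a cool, alkaline buffer yet nucleate well in a saltier one that is warm and neutral.

1. Work at 37 °C and pH 7.0 in 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT. Buffer with MOPS adjusted while warm, and check the cuvette temperature.
2. Try 1.5–2.5 µM actin alone, using less if the lag is too brief to measure.
3. Record each protein and the pair, dividing each maximum slope by that of matched actin alone.
4. Repeat at 25 mM KCl, pH 7.8 and 20 °C as an activity control. If both conditions are negative, suspect the preparation or its activation.

Recovery is not assured for other proteins or above 100 mM KCl, so approach 140 mM stepwise after a positive result.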